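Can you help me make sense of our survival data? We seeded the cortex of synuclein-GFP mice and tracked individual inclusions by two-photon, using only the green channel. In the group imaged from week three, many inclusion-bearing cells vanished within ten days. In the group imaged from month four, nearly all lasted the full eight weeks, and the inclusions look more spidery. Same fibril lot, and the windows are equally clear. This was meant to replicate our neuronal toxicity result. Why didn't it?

You probably tracked a different cell type. Spidery inclusions appearing months after seeding suggest astrocytes, and green alone can't tell you what the host cell is. In these mice, neurons often die within a week or two of forming an inclusion, while astrocytes can carry one for months and come to hold most of them. That would explain both groups, and mean the late one hasn't tested your neuronal result. The timing may vary between lines, so confirm it in yours.

The next possibility is survivor bias, because starting at month four selects the neurons that tolerated their inclusions. Some objects could also be neuritic aggregates or remnants of dead cells, which persist without anything surviving.

The quickest test is to stain tissue from both ages for pS129, NeuN and GFAP or S100B, with DAPI, adding Iba1 on adjacent sections. Pick inclusions by GFP, since requiring pS129 can miss those in dying cells and microglia. If you still have the imaged brains, cut parallel to the window and use the vessels to find the tracked inclusions. Astrocytic outlines around them would support a change of cell type, healthy NeuN-positive hosts would favour survivor bias, and no associated cell body would suggest neurites or remnants. Meanwhile, rescore your stacks blind by morphology and see whether the rare late losses looked like the early inclusions.

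For the repeat, add a red nuclear label under a neuronal promoter, start at week two or three, and image every two or three days. Measure survival from each inclusion's first appearance against inclusion-free neighbours, keeping neurons and other cells separate. The label will also confirm that a vanishing inclusion means a dead neuron.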